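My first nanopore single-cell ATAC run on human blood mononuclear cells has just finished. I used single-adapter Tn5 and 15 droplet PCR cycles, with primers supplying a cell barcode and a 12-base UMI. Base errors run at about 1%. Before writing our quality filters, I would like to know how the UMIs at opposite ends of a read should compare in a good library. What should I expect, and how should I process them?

Expect them to be the same in most dual-barcode reads, perhaps four out of five. Treating the ends as independent gives 4^(−12), which is far too low. The likely reason is that complementary adapters close a temporary hairpin, and the strand extends across its own barcode and UMI. Fifteen cycles should not erase this. The mechanism is inferred and the proportion rests on one platform, so establish yours as follows.

First, extract the tags, reverse-complement one, and cross-correct the cell barcodes, withholding incompatible pairs. Then tabulate UMI edit distances alongside a control made by shuffling UMIs within each cell. Draw your cutoff in the valley between zero and the broad peak at 7–8, where few control pairs qualify. At your error rate, only 0.99^24, or 79%, of real copies will be letter-perfect.

Above all, keep the matches, which may be half your usable reads, and use their two UMIs for error correction. They should show diverse UMIs and align once. Keep unmatched and single-barcode reads as well, then remove duplicates using cell barcode and insertion coordinates.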